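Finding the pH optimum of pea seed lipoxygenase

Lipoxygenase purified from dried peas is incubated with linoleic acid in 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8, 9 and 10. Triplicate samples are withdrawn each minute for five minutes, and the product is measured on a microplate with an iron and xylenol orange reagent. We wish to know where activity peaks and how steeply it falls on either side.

This experiment needs seven standard curves, one for each buffer at each pH. Although the reagent makes every well strongly acidic, the sample's buffer still affects how much color develops. A given hydroperoxide concentration can read about twice as high in Tris–HCl at pH 10 as at pH 8, with smaller upward trends in citrate and Bis–Tris. A single curve credits this extra color to the enzyme and may put the peak in the wrong place. Neither triplicates nor time courses expose the error, because all readings in a condition share it.

1. Reserve some of each reaction buffer. Do not substitute phosphate, which binds iron.
2. Freshly prepare 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. Expect linearity to roughly 90 µM cumene hydroperoxide. For dilute samples, 110 mM acid gives at least five times the sensitivity, but is linear only to 20–35 µM and still requires separate curves.
3. Make a blank and standards in all seven buffers, at the same batch and concentration as the reactions. Use linoleic hydroperoxide if available, or otherwise cumene hydroperoxide.
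4. Combine 30 µL of each standard, sample or no-enzyme control with 150 µL of reagent. Leave for 15 minutes at room temperature and read at 570 nm.
5. Fit the seven linear regions individually. Calculate concentration as (sample absorbance − control absorbance) / slope for that buffer and pH.
6. If you used cumene hydroperoxide, measure it alongside the real product and multiply your results by (cumene slope / product slope). Omitting this can leave concentrations about a fifth too low.
7. Obtain initial rates from concentration against time, and plot them against pH.

The buffer effect has no settled cause, and the evidence is limited to cumene hydroperoxide. Rely on your own slopes, and confirm that a known amount of product reads correctly in every buffer. Where the buffer is transparent to ultraviolet light, cross-check at 234 nm (ε = 25,000 M⁻¹ cm⁻¹), remembering that agreement between the two methods is established only at pH 6.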